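When an engineered protein fails, which loss is responsible? HIV integrase mutants built to lose RNA binding also lose their grip on the host protein INI1, because one surface serves both partners. Blaming their defects on RNA alone overlooks half of what changed.

A fungal protein stripped of a long predicted secretion signal may likewise stop triggering its plant immune receptor. The trimmed stretch possibly supports stability or recognition too, and a true partner gets rejected. Both errors come from treating a modified protein as the original minus one chosen property.

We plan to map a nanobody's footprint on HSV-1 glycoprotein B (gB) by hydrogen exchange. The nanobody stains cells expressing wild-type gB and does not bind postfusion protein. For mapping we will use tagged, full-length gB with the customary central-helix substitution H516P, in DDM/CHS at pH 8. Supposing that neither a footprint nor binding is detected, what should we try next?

It is tempting to blame collapse in detergent and add another proline. But this reagent, like the trimmed fungal protein, may have lost more than was intended. Its central helix, like the integrase surface, has two clients: closed prefusion and postfusion gB both need it straight. Prolines probably disfavour both, and H516P leaves gB in an open, primed intermediate. A nanobody specific for the closed state would have nothing to bind, and might be abandoned as unusable.

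Remove the proline next. Wild-type residues 31–904, gently extracted in the same buffer, are about 80% closed. Because mixed states complicate exchange measurements, also prepare S392C/A527C without proline. This disulfide fits the closed geometry and makes the population uniformly closed. Test binding to both beside H516P. If opening caused the failure, binding should return with the closed preparations. Then map on the disulfide variant, checking any protection near residue 392 against wild type, since the cross-link distorts that loop.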